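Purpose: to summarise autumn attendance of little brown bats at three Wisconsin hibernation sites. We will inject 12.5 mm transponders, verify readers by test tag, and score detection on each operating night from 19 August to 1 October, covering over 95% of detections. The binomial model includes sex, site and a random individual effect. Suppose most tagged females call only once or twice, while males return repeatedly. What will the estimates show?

If your sex comparison turned out wrong despite every reader passing its test, I would look first at the dates, since a test tag cannot reveal visits outside the window. Your 95% coverage is pooled and dominated by males, so the excluded detections could be disproportionately female. To erase the difference, though, females would need many repeat visits outside the window. That conflicts with most calling only once or twice, and with so few detections being excluded. The dates could shift the size of the contrast, but are very unlikely to create it. Plotting detections by date and sex will show any clipping.

The other step a test tag cannot check is what silence means. A bat that has shed its tag, moved elsewhere or stayed inside scores zero, just like one that has not visited. Tag loss or missed reads would have to be heavily biased towards females to mimic this pattern, and nothing here suggests that. Leaving or settling in is part of the behaviour you are summarising, provided you describe the outcome as detection at the entrance.

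Expect a clearly higher nightly detection probability for males after accounting for site. If all 44 nights operate, one or two visits correspond to roughly 2–5% per night for a typical female, while a male detected on ten nights, for example, would be near 23%. The random effect will absorb differences among individuals. You can report that tagged males attended on more nights between 19 August and 1 October, which does not imply that fewer females use the sites.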